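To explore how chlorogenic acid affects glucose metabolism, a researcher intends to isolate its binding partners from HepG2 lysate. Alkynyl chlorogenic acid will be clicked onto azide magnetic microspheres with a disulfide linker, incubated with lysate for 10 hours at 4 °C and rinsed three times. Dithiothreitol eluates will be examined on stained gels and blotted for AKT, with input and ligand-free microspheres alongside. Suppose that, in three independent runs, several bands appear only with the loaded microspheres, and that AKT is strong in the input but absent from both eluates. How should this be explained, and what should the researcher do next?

The blot reports AKT that stayed on the microspheres through three rinses and was then released by dithiothreitol. The strong input shows that AKT was present and detectable. If it did not bind, the expected result would be exactly this one: a positive input and two blank eluates.

Capture could have failed generally, for example if lysate glutathione cleaved the disulfide during the long incubation. That loss would have to be nearly complete, however, and reproducible bands unique to the loaded microspheres show that ligand remains and elution works.

The alkyne and linker could instead obstruct a group that AKT needs, or a weak interaction could be lost during rinsing. Either limits how far a negative result extends to free chlorogenic acid, but nothing observed suggests a hidden AKT interaction. Conversely, the catechol can oxidise and attach covalently to proteins, so some bands may reflect reactivity. Cold incubation limits this, and it would not explain the absence of AKT.

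The best explanation is that the immobilised compound captures several proteins, but AKT is not a detectable, stable partner under these conditions. Chlorogenic acid could still influence AKT signalling indirectly. The researcher should identify the bands by mass spectrometry alongside the control eluate, repeat the capture with excess unmodified chlorogenic acid, and prioritise the proteins it displaces. Those candidates should then be tested for binding to the untagged compound and, by knockdown, for a role in its effect on glucose metabolism.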